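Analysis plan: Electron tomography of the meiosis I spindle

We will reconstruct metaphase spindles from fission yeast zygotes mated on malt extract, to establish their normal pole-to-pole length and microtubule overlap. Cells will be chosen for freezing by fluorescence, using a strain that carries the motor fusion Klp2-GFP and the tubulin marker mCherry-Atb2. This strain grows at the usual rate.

Klp2-GFP lengthens the meiosis I metaphase spindle in fission yeast despite normal growth, so these tomograms would overstate normal length. Before freezing anything, we will film about 20 zygotes each with tagged and untagged Klp2, matching medium, temperature and tubulin marker. We will compare spindle length and duration separately for assembly, metaphase and anaphase. Tagged cells will be eligible only in phases that agree, and any replacement tag must pass the same test. For the metaphase reconstructions, we will select cells with untagged Klp2 by their tubulin signal.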